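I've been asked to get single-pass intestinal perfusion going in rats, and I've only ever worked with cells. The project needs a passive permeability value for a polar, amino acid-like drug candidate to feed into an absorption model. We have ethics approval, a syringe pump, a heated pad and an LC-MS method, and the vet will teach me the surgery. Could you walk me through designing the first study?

I'd perfuse jejunum in about six rats per condition, designing around the likelihood that an amino acid-like drug uses a carrier. Compare low, middle and high concentrations spanning about 100-fold, plus one with excess competing substrate. The floor that permeability approaches is your passive estimate. A saturated carrier can still supply much of the flux, so treat your lowest value as an upper limit if permeability is still falling. Check it in Ussing chambers by running the same gradient in each direction at zero voltage, where passive fluxes should match.

Fast rats overnight with water, anaesthetise, and maintain at 37°C. Cannulate about 10 cm, preserving its blood supply, rinse gently and cover with moist gauze and film. Perfuse warm, isotonic pH 6.5 buffer at 0.2 mL/min, equilibrate for 30 to 45 minutes, then collect every 10 minutes for an hour. Weigh collections to correct for water movement, and measure the segment. Include atenolol and metoprolol as low and high permeability references.

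Calculate Peff as Q × ln(Cin/Cout)/(2πrL), using flow Q, corrected outlet concentration, length L and a radius of about 0.18 cm. Ask whether the modeller needs rat or scaled human values.

Before starting, check tubing adsorption and stability in blank intestinal perfusate, since both losses mimic absorption. Practise on cadavers, then pilot three rats. A polar drug may lose only a few percent along the segment, which is within LC-MS error. If so, halve the flow, or measure appearance in mesenteric blood. Ussing chambers are the easier fallback if that surgery is too demanding.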